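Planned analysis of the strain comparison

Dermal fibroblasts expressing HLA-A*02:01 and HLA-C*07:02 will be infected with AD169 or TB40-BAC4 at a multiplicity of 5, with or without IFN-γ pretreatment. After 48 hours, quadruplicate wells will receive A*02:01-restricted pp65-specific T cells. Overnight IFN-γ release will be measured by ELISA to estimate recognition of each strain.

A hasty report would call blank TB40-BAC4 wells a technical failure. Background is plausible despite pretreatment and absent US2, US3 and US6, probably because US11 prevails without AD169's abundant pp65.

We will assay those supernatants undiluted and report (infected − uninfected) / (peptide-loaded − uninfected). Values near zero will indicate poor presentation if peptide controls work and an HLA-C*07:02-restricted IE-1 clone recognizes the same targets.

Because findings elsewhere are mixed, including responses from continuously co-cultured engineered T cells, we will check timing, dose and effectors separately before generalizing.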